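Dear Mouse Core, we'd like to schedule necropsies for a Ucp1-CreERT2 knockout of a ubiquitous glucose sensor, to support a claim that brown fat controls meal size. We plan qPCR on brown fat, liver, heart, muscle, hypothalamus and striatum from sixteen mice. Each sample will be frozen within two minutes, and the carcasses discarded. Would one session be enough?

RNA decay is the usual concern on a busy day, but your rapid freezing covers that.

I'd hold the booking because your list assumes that one marker stays where it's expected. Markers often extend to populations outside the original checks, which are then misassigned. Some circulating tumour cells, for instance, probably pick up the leukocyte protein CD45 and so get thrown out with the white cells. Here you could discard an affected structure and credit its influence on feeding to fat.

Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells even when all your comparison tissues look unchanged. Please book two sessions. In the first, we'll survey a tdTomato reporter cross, matched for age, tamoxifen and housing temperature, including the brain ventricles. In the second, we'll collect every fluorescent site separately from your knockouts and test for the recombined allele. Your specificity statement should name the plexus.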